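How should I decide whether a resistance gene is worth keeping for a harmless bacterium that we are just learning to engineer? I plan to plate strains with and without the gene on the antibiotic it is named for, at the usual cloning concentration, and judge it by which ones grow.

Include a related antibiotic, and titrate both in steps well under twofold around the dose that stops unmarked cells. One plate can mislead: in *Eubacterium limosum*, ampR can fail on ampicillin agar yet select on carbenicillin, though only at about 15–25 µg/ml.

If your original drug lets only marked cells grow, use it. If only its relative does, switch to that. In either case, confirm with matched, diluted marked and empty-vector cultures, then with PCR-checked transformants beside a no-DNA control. If neither drug separates the strains, move to another gene.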